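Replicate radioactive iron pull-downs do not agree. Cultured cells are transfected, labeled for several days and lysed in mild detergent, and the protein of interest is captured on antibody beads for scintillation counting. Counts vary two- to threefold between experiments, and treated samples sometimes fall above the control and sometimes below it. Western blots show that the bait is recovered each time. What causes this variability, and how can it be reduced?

The likeliest cause is a variable background of nonspecifically bound iron that rivals your real signal. Ferritin, iron precipitates and membrane fragments all stick to beads, and a western for the bait reveals none of them. If the treatment alters iron uptake, it also changes this background, which can reverse the apparent effect.

Test this first by splitting one labeled lysate into three specific and three control IgG pull-downs, for both treated and control cells. High IgG counts indicate background, while scatter within triplicates points to handling or counting. Tight triplicates with low background put the problem in the cultures.

To reduce background, clear lysates at 20,000 g for 15 minutes or harder, preclear with control beads, and bind for only one to two hours. Wash five times, move the beads to a fresh tube, and elute with peptide if the bait is tagged. Subtract a matched background for every condition.

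Uneven labeling comes next, because serum iron dilutes the tracer and cell density affects uptake. Use one serum lot and one batch of labeled transferrin at about 1 µM, and fix the seeding density and labeling time. Count an aliquot of every lysate to reveal differences in uptake.

Bait amount and iron occupancy can also vary. Quantify bait from the same eluate on an unsaturated blot, and express net counts per unit of bait. Use less plasmid or a stable line, since overexpressed protein often remains partly unloaded. Bound iron can also be lost during handling, so work cold, omit chelators and keep timing identical.

Finally, check the counting by rereading vials the next day, as a drop suggests chemiluminescence. Keep sample and cocktail volumes constant, and collect at least 1,000 counts per vial.

Compare treated and control samples within each of at least three experiments. If the signal stays below about three times background, scale up or enrich the relevant organelle before interpreting differences.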